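Whatever lies against a binding site can keep a probe away. Some antibody fragments appear on lone subunits of the HIV envelope protein but never on its closed, three-part assembly, probably because adjacent subunits shield the site. Failure to bind therefore need not mean that the site is missing.

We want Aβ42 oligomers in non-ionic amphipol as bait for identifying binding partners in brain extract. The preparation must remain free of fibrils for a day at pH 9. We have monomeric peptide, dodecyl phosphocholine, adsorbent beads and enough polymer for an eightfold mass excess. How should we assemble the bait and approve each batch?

Approval means demonstrating absence in a mixture where one component may cover another, so a binding test could pass a bad batch.

- The usual fibril dye, thioflavin T, matches the antibody.
- Fibril grooves match the shielded site.
- Attached polymer may match the adjacent subunits.

We could end up collecting fibril-binding proteins by mistake.

Assembly order matters in a way that the analogy cannot predict. Monomer mixed with this amphipol forms abundant fibrils that barely light up, possibly because they are coated, whereas preformed oligomers stay fibril-free.

Make the oligomers in dodecyl phosphocholine, add polymer, and then remove detergent with beads. Check at 24 hours by negative-stain electron microscopy, alongside fibril-forming peptide without additives. Image polymer alone too, since its particles resemble oligomers, and confirm the soluble species by size exclusion and limited proteolysis.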